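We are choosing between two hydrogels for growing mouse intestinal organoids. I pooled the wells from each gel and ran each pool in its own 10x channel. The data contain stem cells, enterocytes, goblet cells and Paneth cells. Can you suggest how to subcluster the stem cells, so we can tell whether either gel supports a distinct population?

Each pool was captured and amplified separately, so your gel comparison also carries any differences between library preparations. In mouse data, these can include elevated Cmss1 and Cdk8, which standard filters miss and which can split stem cells artificially. Keep them, Gm42418 and Malat1 out of your variable genes.

Find further suspects by comparing gels within all four cell types. Unrelated genes that more than double everywhere in one library should go too, while coordinated pathways stay. These exclusions rest on observational evidence, so check the clustering with and without them.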